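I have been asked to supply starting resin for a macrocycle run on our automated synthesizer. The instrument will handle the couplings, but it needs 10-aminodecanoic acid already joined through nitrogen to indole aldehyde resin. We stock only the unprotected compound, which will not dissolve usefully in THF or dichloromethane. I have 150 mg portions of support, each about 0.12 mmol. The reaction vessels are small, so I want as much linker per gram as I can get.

I should load the resin off the instrument, by reductive amination in 3:2 acetic acid/methanol with plenty of 3 Å sieves. Trimethyl orthoformate would be easy to pump and looks better suited to acid, but I could need about three times as much resin for the same scale. That factor is not firmly established, though I can check it with two small portions.

Each full portion gets 2.4 mmol of linker dissolved in 7.5 mL of glacial acetic acid, 5 mL of dry methanol and 5 g of sieve beads. After 18 hours of horizontal shaking at 37 °C, I will decant the resin and rinse the sieves with the supernatant. Only then will I add 3.6 mmol of NaBH3CN in 2.5 mL of dry methanol and stir for 18 hours at room temperature. Hydrogen and possible HCN require venting in the hood, and the liquids go into cyanide waste.

Thorough methanol washing will keep dust out of the frits. After protecting the amine with Fmoc and the carboxyl with trityl, I will measure Fmoc release and fill each vessel according to that loading.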